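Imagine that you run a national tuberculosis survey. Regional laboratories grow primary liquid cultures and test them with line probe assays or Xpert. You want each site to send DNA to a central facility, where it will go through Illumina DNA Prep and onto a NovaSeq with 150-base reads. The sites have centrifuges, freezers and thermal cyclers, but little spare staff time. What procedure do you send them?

DNA that has been through alkaline lysis can still make good tagmentation libraries. You might expect otherwise, because alkali separates strands and the transposase needs them paired. Follow that argument and you would impose more than eight hours of CTAB extraction on every site. Yet GenoLyse, the kit used for line probe assays, can give comparable mapping and depth once its extract is purified. We do not know how enough usable DNA survives or re-forms.

So have your sites pilot the following procedure. They heat-inactivate the cells, wash them with saline and use DNase to reduce foreign DNA. They follow the kit, but hold the 95°C step for ten minutes. They centrifuge at 21,000 × g for ten minutes and transfer 190 µL of supernatant. In go 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. After an hour at −20°C, they spin for ten minutes at 4°C, wash the pellet in 70% ethanol, dry it and dissolve it in 20 µL of water. An equal volume of AMPure XP beads provides the final clean-up before library preparation.

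Now suppose a site offers to substitute Xpert sample buffer. Refuse, however good the yield looks, because those extracts fail even after precipitation or CTAB purification. Each reagent has to prove itself. Ask for a PCR across roughly 600 bases of a mycobacterial target, which can flag an unusable extraction cheaply. Then inspect library concentration, fragment size, mapping and depth, since a positive PCR occasionally precedes a failed library.

For sequencing, budget on a median of roughly 20× per million reads, so five million should give around 100×. Adjust that from your pilot.

The supporting evidence is narrow, so include individual cultures with low yields. Direct sputum, crude lysates, other library kits, long reads and resistance calls all need their own validation.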